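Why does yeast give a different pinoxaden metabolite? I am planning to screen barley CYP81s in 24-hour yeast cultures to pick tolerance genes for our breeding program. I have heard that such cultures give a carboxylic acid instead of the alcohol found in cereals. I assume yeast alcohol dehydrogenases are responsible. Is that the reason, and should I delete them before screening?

Most people would first try to recover the alcohol, but you can screen without it. Pinoxaden-oxidizing wheat and Echinochloa CYP81s do give acid, with no alcohol detectable in day-old medium. Further oxidation is the best guess, though the P450 itself might do it, and the alcohol might just go unseen. Deletions could therefore change nothing.

Keep your strain, expect the acid ([M+H]+ 347.160) and monitor the alcohol (333.181) too. Recheck blanks in microsomes, which catch some activities that cultures miss. Shortlist every gene giving either product above empty vector, confirmed by fragmentation.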